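Seeing no shifted band, a hurried reader would call a yeast Chk1 mutant unphosphorylated, especially when wild type shifts clearly on the same blot. But its modified fraction may simply be too small to see without enrichment and a phospho-specific antibody. A strong positive control vouches only for strong responses.

**Worked case**

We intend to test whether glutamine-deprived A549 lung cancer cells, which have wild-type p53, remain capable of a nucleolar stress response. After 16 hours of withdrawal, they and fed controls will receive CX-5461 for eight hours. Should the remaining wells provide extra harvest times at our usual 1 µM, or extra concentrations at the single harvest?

With extra harvests, the verdict still hangs on a test strength suited to the control, under which reduced sensitivity can resemble total failure. Fed cells correspond to wild-type yeast, and deprived cells to the mutant that is wrongly written off. The yeast needs better detection, however, whereas these cells may need more stimulus.

Extra concentrations are the better investment. In colorectal cells lacking glutamine, 1 µM can miss even the first step, lowering pre-rRNA, while about 10 µM recovers both that and p53 induction. The cause is unknown, and the figure needs checking in lung cells. Try vehicle, 1, 3 and 10 µM in each medium, measuring both readouts. Read flat p53 as a possible downstream defect only once pre-rRNA has fallen in the deprived cells.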